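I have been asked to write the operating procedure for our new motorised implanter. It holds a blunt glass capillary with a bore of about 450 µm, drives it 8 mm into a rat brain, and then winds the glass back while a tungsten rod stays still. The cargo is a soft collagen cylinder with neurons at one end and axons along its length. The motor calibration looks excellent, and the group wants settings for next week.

The capillary's mouth is open for all 8 mm of the approach. Brain can work its way into a bore this size and ram the cylinder against the rod, so perfect retraction could simply lay down an already compressed graft. Moving the cylinder to the mouth would only load it sooner.

I need a jacket that I can burst on arrival. I'll heat-seal thin tubing that just fits the glass, trim the weld to 0.5 mm, and nick through it three times lengthwise. It needs a graspable end above the skull and room to slide upward.

The program must include a pause. We fit the sterile jacket after loading, descend through opened dura, lock the capillary, and lift the jacket until it rips. Then glass and jacket rise around the motionless rod.

The evidence is slight and may not transfer to glass. I'll check for chipping and premature opening in gel, then compare a few immediately fixed, cleared grafts with their preoperative pictures. I must also flag the wider track.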